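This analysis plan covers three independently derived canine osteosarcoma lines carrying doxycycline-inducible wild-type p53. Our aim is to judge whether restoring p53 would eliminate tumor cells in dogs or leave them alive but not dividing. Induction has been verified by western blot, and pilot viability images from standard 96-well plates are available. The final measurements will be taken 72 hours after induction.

The primary comparison will be induced versus vehicle-treated colonies embedded in Matrigel, because plastic can conceal p53-driven killing while still showing arrest. Gels will be stained intact to retain dead cells. We will conclude apoptosis only if dead / (live + dead) and cleaved caspase-3 both increase. EdU will measure arrest separately.

This rationale comes from Kras-driven mouse lung cancer, and reports elsewhere are inconsistent. We will therefore test it by running every canine line simultaneously as a monolayer, reporting each format separately. Negative monolayers alone will not justify "arrest only".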